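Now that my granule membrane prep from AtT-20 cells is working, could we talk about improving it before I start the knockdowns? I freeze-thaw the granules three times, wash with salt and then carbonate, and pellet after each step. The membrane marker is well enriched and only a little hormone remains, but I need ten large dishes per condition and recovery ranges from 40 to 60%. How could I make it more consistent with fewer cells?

My best bet is that repeated pelleting and resuspension cause most of the variation, so I would cut the handling first.

1. Freeze-thaw directly in the salt buffer, saving one spin. Also test carbonate alone (0.1 M, 30 minutes on ice), which may suffice.
2. Stay in one small, carbonate-compatible ultracentrifuge tube, using 200 to 500 µl and about 150,000 g for 30 to 45 minutes.
3. Mark the pellet position, leave a few microlitres when aspirating, and dissolve the final pellet in that tube.

Split one prep to compare methods, then try five dishes. Blot the supernatants too, since membrane marker there calls for longer spins. If hormone carryover rises, restore the separate salt wash.

Process knockdowns alongside controls and keep input samples, because knockdown may change granule abundance.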